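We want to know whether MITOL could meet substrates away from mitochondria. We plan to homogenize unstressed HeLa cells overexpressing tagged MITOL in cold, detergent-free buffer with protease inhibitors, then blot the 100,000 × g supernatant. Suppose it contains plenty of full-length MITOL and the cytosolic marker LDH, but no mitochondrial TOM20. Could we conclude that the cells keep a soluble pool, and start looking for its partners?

Most readers will suspect stray mitochondrial fragments, but the hard spin and missing TOM20 would argue against those.

I would look at the interval between breaking the cells and separating their contents. Biological material keeps changing until something stops it, so the original state gets undercounted and later states overcounted. Even chilling may fail: neutrophils in refrigerated cattle blood begin programmed death within hours, making a healthy animal's white cells look feeble.

During your interval, MITOL shares a tube with p97, an ATPase that extracts it from damaged mitochondria and is untouched by protease inhibitors. Tagged MITOL can appear substantially in HeLa supernatants even when microscopy shows it on mitochondria, probably because p97 works on after lysis. Four transmembrane segments don't guarantee retention, and TOM20 can stay behind while MITOL leaves. Your band therefore wouldn't establish a soluble pool, and you might chase partners it only meets in the tube.

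Homogenize matched samples quickly on ice with either 10 µM NMS-873, a p97 inhibitor, or vehicle in the buffer. Clear nuclei, spin at 3,000 × g and then 100,000 × g, and blot equal cell equivalents. The inhibitor and spins together give usable fractions, though its separate effect is unproven. If it shrinks the soluble share, release after lysis is likely. Otherwise, titrate it and see whether the band grows as homogenate stands. Image intact cells before hunting for partners.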